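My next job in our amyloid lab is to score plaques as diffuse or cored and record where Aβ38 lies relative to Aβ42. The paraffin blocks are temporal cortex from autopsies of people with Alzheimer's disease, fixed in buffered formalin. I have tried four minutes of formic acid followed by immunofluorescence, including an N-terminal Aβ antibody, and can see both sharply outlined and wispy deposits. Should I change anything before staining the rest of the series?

Carry on with your protocol. Fixation becomes a concern in APP knock-in mouse brain, where paraformaldehyde followed by formic acid can blur plaques and obscure Aβ38, making Bouin's or Davidson's fluid preferable. Your blocks are human cortex, whose plaques tolerate routine fixation and this retrieval, so you have no reason to seek differently fixed tissue. A mixture of diffuse and cored deposits is expected in Alzheimer's disease. Keep retrieval and imaging settings constant, include your usual positive and no-primary controls, and score shape and Aβ38 location as you see them.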